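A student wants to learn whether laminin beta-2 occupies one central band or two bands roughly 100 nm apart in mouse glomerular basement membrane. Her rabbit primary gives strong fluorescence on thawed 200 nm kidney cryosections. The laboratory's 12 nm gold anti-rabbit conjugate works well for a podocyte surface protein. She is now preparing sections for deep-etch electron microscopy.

**How should she label the sections, and why?**

She should apply the rabbit primary, unconjugated goat anti-rabbit IgG, and finally gold anti-goat IgG, washing between layers. Her blocker should be IgG-free BSA without goat serum. The usual gold secondary may yield too few particles to reveal bands, probably because it enters dense matrix poorly. The unconjugated bridge may reach buried primaries and multiply the sites available to gold.

**Why are her existing checks insufficient, and what should she add?**

Fluorescence shows that the primary binds, and the surface protein shows that the conjugate works on exposed targets. Neither tests gold's access to matrix. Because evidence for bridging is narrow, she should compare particles per micrometer of membrane with two and three layers, and titrate the bridge against no-primary and no-bridge sections.

**Will the longer linkage hide the answer?**

It should not, because the bridge adds at most about 10–15 nm, far below the proposed spacing. She could not trust it for bands only 10–20 nm apart.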